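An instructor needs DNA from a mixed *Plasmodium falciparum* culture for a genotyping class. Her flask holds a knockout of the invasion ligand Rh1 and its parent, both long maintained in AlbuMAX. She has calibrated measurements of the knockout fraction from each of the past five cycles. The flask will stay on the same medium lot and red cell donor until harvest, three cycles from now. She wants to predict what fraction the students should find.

Suppose the knockout multiplies by a factor a per cycle and the parent by a factor b. Dilution removes both in proportion, so each cycle multiplies their ratio by a/b. Writing p for the knockout fraction, after n cycles we have

ln[pₙ/(1−pₙ)] = ln[p₀/(1−p₀)] − sn, where s = ln(b/a).

Both factors belong to a particular medium. That matters when s is meant to describe the general cost of losing a ligand, because a slight disadvantage in AlbuMAX can be severe in human serum. Such a question calls for parallel competitions with lines adapted to each supplement.

Here, however, the forecast concerns a flask that stays in the medium where it was measured. Its behavior in serum enters nowhere in the equation, so the existing data are the right data.

She should fit a straight line to the measured log odds against cycle number and take s as minus the slope. If L is today's fitted log odds, the expected fraction at harvest is

p = 1/[1 + exp(3s − L)].

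No additional culture is needed.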